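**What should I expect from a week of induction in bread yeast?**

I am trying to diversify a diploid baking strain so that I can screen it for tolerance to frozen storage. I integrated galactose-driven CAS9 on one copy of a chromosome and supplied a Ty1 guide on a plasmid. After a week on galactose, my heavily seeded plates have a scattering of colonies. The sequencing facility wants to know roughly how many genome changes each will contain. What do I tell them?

**Best answer:** Your CAS9 sits on only one homologue, so a single loss of heterozygosity or chromosome loss can get rid of it. Cutting at Ty1 makes both far more frequent. Expect most of your colonies to lack the gene, probably because early damage removed it and spared them the rest of the week.

Tell the facility about three changes per clone, leaving aneuploidy out of the count. Multiplying an hourly yield by a week would give far too many. Assuming that CAS9-negative colonies are untouched, pre-existing mutants would give too few and make you throw away useful material.

Pick the colonies, cure the guide plasmid and check CAS9 by PCR, keeping the negatives. When you score the genomes, put the change that eliminated CAS9 in its own column, because your plates selected for it.

Next time, give two to four hours of galactose and switch to glucose. You should get a similar yield with most cells still alive. This has not been established across strains, so sequence a handful from each schedule to check yours.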